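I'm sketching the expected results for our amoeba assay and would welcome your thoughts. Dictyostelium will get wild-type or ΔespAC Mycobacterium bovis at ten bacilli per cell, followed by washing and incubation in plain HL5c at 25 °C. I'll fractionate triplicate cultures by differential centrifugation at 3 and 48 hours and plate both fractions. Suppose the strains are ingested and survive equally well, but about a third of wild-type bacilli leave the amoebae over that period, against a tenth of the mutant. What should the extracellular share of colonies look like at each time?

A colony from the supernatant does not reveal how its founder got there, so a misleading result with normal uptake and survival would most plausibly arise from growth in the medium or from the fractionation.

Without antibiotic, released bacilli and those left after washing could in principle multiply and be counted as escapees. To turn a true share of one tenth into one third, the extracellular population would need to grow about 4.5-fold relative to the intracellular one, or more than two doublings in 45 hours. M. bovis takes roughly a day to double in favourable medium at 37 °C. At 25 °C in HL5c, little or no multiplication is expected over two days, and there is no evident reason for it to favour the wild type. This concern would matter for a faster, cooler-growing species such as M. marinum, but it is too small here.

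Centrifugation could also misassign bacteria, with free clumps pelleting alongside amoebae, or damaged amoebae releasing their contents. Some crossover is likely, but erasing the contrast would require selectively losing most of the free wild-type bacilli or rupturing a large share of the amoebae. Neither is likely with a dispersed inoculum and gentle spins, and the 3-hour sample shows the background from handling and incomplete washing.

The extracellular share should therefore be low and similar for both strains at 3 hours, roughly a few per cent depending on the washes. By 48 hours it should reach about a third for the wild type and about a tenth for ΔespAC, give or take that background. Total colony counts should remain comparable between strains, with about two thirds and nine tenths respectively still cell-associated. The roughly threefold difference can reasonably be read as a difference in release from the amoebae.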